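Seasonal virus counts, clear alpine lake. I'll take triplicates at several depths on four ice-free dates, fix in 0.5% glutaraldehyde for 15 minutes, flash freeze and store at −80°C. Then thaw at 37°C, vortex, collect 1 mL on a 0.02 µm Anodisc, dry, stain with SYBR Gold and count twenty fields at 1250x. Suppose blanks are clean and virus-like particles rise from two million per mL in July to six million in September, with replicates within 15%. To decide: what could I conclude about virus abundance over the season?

We're borrowing a method developed largely for seawater, so let's ask what it needs from the sample. It relies on viruses being dispersed, on little background fluorescence, and on most tiny stained dots being viruses. Clear alpine water should suit it well, with little humic material or sediment to hide particles. Our densities also work: 1 mL on a standard 25 mm filter gives roughly 70 to 200 particles per 100 µm square.

Could storage create the trend? Viruses disappear from fixed samples kept liquid, but brief fixation, flash freezing and storage at −80°C largely prevent that. Dilute lake water is less buffered than seawater, so recovery might differ somewhat, but that would apply on every date. We would need July's recovery to be only a third of September's, which is unlikely with identical handling.

Then we ask what the dots are. Some may be DNA-containing vesicles or very small cells, while small RNA and single-stranded DNA viruses stain faintly and get missed. To explain the rise, impostors would have to add four million particles per mL, twice the entire July count. Nothing here suggests that, and it would exceed the whole bacterial population typical of such a lake.

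We can conclude that virus abundance, measured as virus-like particles, rose about threefold from July to September at the depths sampled, well beyond the 15% replicate spread. That describes the standing stock during this ice-free season. Four dates won't locate the exact peak, and counts alone won't tell us whether production increased or decay slowed.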